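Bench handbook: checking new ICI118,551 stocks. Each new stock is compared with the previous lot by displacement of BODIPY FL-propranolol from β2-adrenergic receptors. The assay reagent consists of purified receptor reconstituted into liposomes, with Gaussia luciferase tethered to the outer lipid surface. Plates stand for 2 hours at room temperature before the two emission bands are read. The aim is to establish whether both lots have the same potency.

1. Keep the room-temperature incubation. Ice is needed when this receptor and competitor are assayed in living cells, where low doses raise the signal even with endocytosis blocked, possibly through receptor delivery to the surface. Liposomes have no trafficking machinery, so that concern does not apply.
2. Dilute both lots side by side, using one liposome batch and one tracer concentration. This keeps differences in reagents from looking like differences in potency.
3. Include wells without tracer, with tracer alone, and with saturating competitor. These establish background, full signal and nonspecific signal.
4. After 2 hours, add coelenterazine and divide emission at 530 nm by emission at 480 nm. Check a longer incubation once per batch, because the comparison assumes equilibrium.
5. Subtract background, normalize to tracer alone, and fit ordinary one-site curves. Accessible receptor number is fixed, so the specific signal follows occupancy.
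6. Compare the IC50 values against the assay's usual repeatability. If an affinity is required, use Ki = IC50/(1 + [tracer]/Kd), with Kd measured in these liposomes at room temperature.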